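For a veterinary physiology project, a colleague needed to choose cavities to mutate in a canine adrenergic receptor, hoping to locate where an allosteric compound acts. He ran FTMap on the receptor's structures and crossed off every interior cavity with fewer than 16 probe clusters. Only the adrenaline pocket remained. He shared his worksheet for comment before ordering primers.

Those cavities were dismissed too soon. Sixteen clusters is a standard for soluble proteins, whereas GPCR allosteric sites can bind tightly with around half as many, probably because other pockets compete for probes. He should add FTSite and retain whatever either program ranks among its best three in any structure. Before dropping a cavity, he should also add up its hot spots lying within about 5 Å of one another and rerank it, a sensible but thinly supported step. The mutations can then test these candidates.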